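Can an analysis run perfectly and still pick the wrong winner? Image alignment can. When a small infrared map is matched to a stained slide by mutual information, tissue paired with empty glass counts as agreement. A region containing some glass can therefore beat the correct location.

Network analysis can too. Disease genes stand out from random genes by their connections, but some of that distinction belongs to the biological functions in which they are concentrated. Controls with the same mix of functions usually narrow the gap.

In both, what a sample happens to contain helps to decide its score. We ask users to consider this before booking a rig.

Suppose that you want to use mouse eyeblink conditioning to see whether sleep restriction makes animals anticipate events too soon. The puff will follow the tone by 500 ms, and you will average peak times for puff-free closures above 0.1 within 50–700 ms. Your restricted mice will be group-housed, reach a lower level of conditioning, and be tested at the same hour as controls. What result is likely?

Your groups will contribute different proportions of real responses, and an average leans toward whatever fills the remainder. Here that is small, haphazard eyelid movement, which the detector accepts much as the alignment score accepts glass. Rested mice, like random genes, are controls with a different composition. Haphazard peaks should average around 375 ms, ahead of learned peaks near 500 ms. Expect restricted mice to look early and erratic, apparently confirming your idea even if their timing is intact. Onsets are also drawn toward mid-window.

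We recommend adjusting for each trial's amplitude in the main mixed model, separately for peak and onset. First inspect amplitude against latency for large responses near the puff time and small ones strewn across the window. Check that group amplitudes overlap, since adjustment is otherwise unreliable. Run the detector on stimulus-free periods to estimate false detections, and report frequency, amplitude, and timing with and without adjustment.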